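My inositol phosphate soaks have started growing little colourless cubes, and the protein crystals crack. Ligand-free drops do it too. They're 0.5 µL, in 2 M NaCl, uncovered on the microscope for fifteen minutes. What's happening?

Your drops are almost certainly drying out, and the cubes are sodium chloride. An uncovered 0.5 µL drop can lose most of its water in fifteen minutes on a warm microscope stage, taking 2 M NaCl past saturation at about 5.4 M. The rising salt concentration dehydrates and cracks the protein crystals, which explains why the ligand-free drops do it too.

For the next attempt, I would make these changes:

- Soak in a sealed well over about 500 µL of matching reservoir solution, and watch through the coverslip or tape.
- Use 2 to 5 µL drops if your ligand supply allows, since they dry more slowly.
- Have loops and nitrogen ready, open one drop at a time, and reseal within about a minute.
- Turn the lamp down and put damp tissue around the drop while working.
- Make the ligand up in mother liquor and check the pH, since inositol phosphates can shift it.

If you need longer for handling, cover the drop with paraffin oil and fish through it.

To confirm the cause, leave one drop of plain mother liquor open on the stage beside a sealed one. Only the open drop should grow cubes. Start again with fresh crystals, and if they crack even when sealed, check that the soak matches their growth drop and add the ligand in steps.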